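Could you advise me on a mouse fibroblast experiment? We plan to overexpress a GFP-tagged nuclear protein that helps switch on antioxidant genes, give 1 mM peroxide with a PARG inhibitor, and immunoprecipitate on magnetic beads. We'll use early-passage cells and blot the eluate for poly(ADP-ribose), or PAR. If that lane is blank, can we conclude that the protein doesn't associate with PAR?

Not yet. You are relying on the cells to make the ligand while filling them with a protein that acts on the process that generates it. A bait in that position can remove its own partner, and an empty precipitate then says nothing about binding.

Peroxide damage drives PAR synthesis, and your protein may soften that damage. You could therefore dismiss a real association. For your mouse protein this is only a suspicion, but in human cells an excess of the oxidative stress response protein CHD6 strongly reduces PAR induction. Inhibiting PARG doesn't rescue it, because that only protects polymer already made.

First blot total PAR from cells expressing the fusion or GFP alone, using 5 µM PARG inhibitor for one hour, with and without your peroxide. If induction holds, go ahead. If it collapses, incubate extract from untreated, expressing cells with biotin-PAR on streptavidin beads, and blot for GFP. Include biotin-only beads, GFP alone and a known binder such as GFP-CHD4. Believe a negative only if the known binder is captured.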